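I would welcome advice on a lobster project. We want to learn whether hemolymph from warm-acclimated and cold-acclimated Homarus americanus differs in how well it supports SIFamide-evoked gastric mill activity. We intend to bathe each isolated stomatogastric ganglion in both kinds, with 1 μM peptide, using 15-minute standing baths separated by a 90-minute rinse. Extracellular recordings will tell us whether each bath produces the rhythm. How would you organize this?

Find out whether the response repeats before committing to two baths per ganglion. In the crab Cancer borealis, one standing bath of 1 μM G-SIFamide in hemolymph largely prevents the peptide from producing that rhythm a second time, even after rinsing. Whether lobsters share this is unknown, but if they do, bath order would distort your acclimation comparison.

Set up two pilot groups. Give the first your strongest peptide and hemolymph treatment, rinse for 90 minutes, and repeat it. Give the second only your control solution initially, then the same rinse and challenge at matching times. Keep handling identical, because standing baths warm up.

Score the gastric mill rhythm itself. Affected crab ganglia still accelerate their pyloric rhythm and usually still show dorsal gastric bursts, so neither would reassure me.

If only the pretreated group declines, you have carryover. If both fall below the initial response, suspect rundown or suppression by the control. If the response holds, use both hemolymph types per ganglion in counterbalanced order. Otherwise, randomize each ganglion to a single type and compare the groups.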